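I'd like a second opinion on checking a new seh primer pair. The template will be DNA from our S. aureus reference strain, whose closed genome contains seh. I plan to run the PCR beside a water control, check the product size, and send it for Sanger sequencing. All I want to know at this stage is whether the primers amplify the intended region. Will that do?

Yes, that will answer your question. Sequencing a product falls short when someone uses it to decide whether an unknown isolate carries a gene. Among coagulase-negative staphylococci, tiny amounts of enterotoxin template give weak bands that read correctly, and the traces sometimes persist through repeated restreaking. A carriage claim there needs a genome sequence, or qPCR normalized to a single-copy gene and compared with a known carrier.

Your strain's closed genome has already settled carriage. You are asking about the identity of the product, which is exactly what Sanger sequencing tells you. Measuring its abundance would add nothing to that answer.

Run the reaction and look for one band of the predicted size, with an empty water lane. Purify the product and sequence it in both directions. Trim away poor-quality bases and the primer sequences, then align the remainder to the strain's genome. If it matches the intended stretch of seh, accept that the pair amplifies its target and move on to the next stage of assay development.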